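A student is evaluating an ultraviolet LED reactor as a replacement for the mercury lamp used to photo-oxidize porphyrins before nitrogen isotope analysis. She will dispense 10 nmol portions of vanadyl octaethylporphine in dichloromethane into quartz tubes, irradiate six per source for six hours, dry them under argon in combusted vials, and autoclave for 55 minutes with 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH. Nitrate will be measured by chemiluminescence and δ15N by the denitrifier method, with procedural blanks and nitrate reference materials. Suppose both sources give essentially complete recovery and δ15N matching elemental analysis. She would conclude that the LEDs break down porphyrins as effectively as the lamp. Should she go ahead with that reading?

Two oxidation steps act in sequence here, and the nitrate measurement sees only their combined result. Each tube holds 10 nmol of porphyrin, containing 360 nmol of carbon and 40 nmol of nitrogen. Complete oxidation takes roughly 200 electrons per molecule, or about 2 µmol in total. The digest supplies 50 µmol of persulfate, able to accept 100 µmol of electrons. That is roughly a fiftyfold excess even if the light does nothing.

Capacity does not guarantee conversion. Vanadyl octaethylporphine is robust and poorly soluble in water, and persulfate decomposes quickly in the autoclave, so an intact film might survive where photolyzed fragments would dissolve. Irradiation may well be necessary, but nothing in this design demonstrates it. Six hours may also conceal a large difference in rate: a lamp that finishes in one hour and LEDs that need five would give identical recoveries.

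The isotope agreement does not settle the matter, because complete conversion preserves the starting δ15N whichever step does the work. Reagent nitrogen could be significant against 40 nmol, but the procedural blanks address that, and the reference materials cover calibration. Residual dichloromethane could consume oxidant, although drying under argon should remove it. The supposed results would therefore show that the whole procedure works for this standard with either source, while leaving a real risk that persulfate is compensating for weak LEDs.

I am quite confident that she should not yet claim equal breakdown. I would add foil-wrapped tubes carried through the same procedure, to show how much nitrate is recovered without light, and compare loss of the Soret band under each source at a few early times, before digestion. Poor dark recovery together with similar bleaching rates would support her reading. If the dark tubes also give complete recovery, the nitrate results say nothing about the relative effectiveness of the sources.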